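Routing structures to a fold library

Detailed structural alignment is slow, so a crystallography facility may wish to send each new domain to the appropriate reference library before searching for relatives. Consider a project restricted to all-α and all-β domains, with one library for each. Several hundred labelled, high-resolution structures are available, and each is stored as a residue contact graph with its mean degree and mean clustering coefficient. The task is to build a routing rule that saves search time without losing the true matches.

Calibrate the contact distance before training the router, paying closest attention to the region around 5.5 Å. A domain sent to the wrong library cannot find its relatives, and ordinary Cα thresholds of 7–8.5 Å make such errors common. The fault lies mainly in the graph's construction. Generous thresholds produce triangles in helices and sheets alike, whereas a threshold near 5.5 Å appears to preserve mostly the helical ones. There is little margin, because discrimination begins below roughly 6 Å and breaks down by 5.0 Å, where the graph is nearly a bare chain.

Begin by recomputing the Cα graphs across 5.0–8.5 Å, with closely spaced values between 5 and 6 Å and with sequence neighbours retained. From each graph take k = 2E/N, where E is the number of edges and N the number of residues. Also take C, the residue mean of 2t/[d(d−1)], where d is degree and t is the number of edges joining that residue's neighbours.

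For each threshold, fit a logistic model to k and C using hundreds of domains. Settle the threshold on training data, then estimate each class's misrouting rate on families excluded from training. Record the limits of the usable range, and draw no conclusions about untested distances.

Where all heavy atoms are present, chemical edges give more latitude. Admit only consecutive residues, main-chain or side-chain donor–acceptor pairs within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain nitrogen–oxygen pairs of oppositely charged residues within 6.0 Å, and disulfide sulfurs within 2.2 Å. Tune the hydrogen-bond limit first, within about 3.4–5.0 Å. Admitting all atomic contacts indiscriminately loses the benefit.

Finally, route new domains with the fitted model, searching both libraries when its prediction is uncertain. Support for these settings comes from ligand-free crystal structures better than 2 Å, so check other inputs against known labels. Mixed folds need a different screen.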